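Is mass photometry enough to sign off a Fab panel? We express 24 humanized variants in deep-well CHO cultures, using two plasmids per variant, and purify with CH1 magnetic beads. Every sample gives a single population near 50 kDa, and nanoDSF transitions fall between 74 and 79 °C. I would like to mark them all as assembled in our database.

**Best answer:** Not yet. Certain humanized Fd (VH-CH1) chains evade retention by BiP and leave the cell as disulfide-linked homodimers, despite co-expressed light chain. These bind your beads and resemble Fab in size and stability, so neither instrument tells them apart. Run non-reduced intact LC-MS on every variant, since the tendency depends on sequence. Compare the peaks with calculated Fd–light, Fd–Fd and light–light masses, taking off 2 Da per disulfide and including modifications. Until then, each database entry should say that the sample could be Fab, Fd homodimer or both.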